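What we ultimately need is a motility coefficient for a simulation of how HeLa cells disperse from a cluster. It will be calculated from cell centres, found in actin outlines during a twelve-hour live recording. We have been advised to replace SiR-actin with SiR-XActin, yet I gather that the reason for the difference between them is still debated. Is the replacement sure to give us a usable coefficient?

You can rely on it to largely remove the probe's distortion in HeLa cells, though it does not promise zero effect.

Start with the outline. Its centre gives each position, and changes in position give speed, v, and persistence time, P. For a persistent random walk in two dimensions, the motility coefficient is D = v²P/2. At fixed persistence, it follows that

D(labelled)/D(unlabelled) = [v(labelled)/v(unlabelled)]².

Any slowing by the stain is therefore squared in your coefficient, and averaging more tracks cannot remove it.

SiR-actin slows HeLa migration at 500 nM. Even at 100 nM it causes blebs and aggregates within six hours, sooner with verapamil, corrupting the outlines from which the centres come. SiR-XActin largely avoids those artefacts and has no significant effect on migration, so the speed ratio should be close to one.

Its gentleness may come from weaker binding or from less filament stabilisation per bound molecule. The replacement works either way.

Add 1 µM SiR-XActin about two hours beforehand, without verapamil or washing, record with excitation near 652 nm, and calculate D from those tracks.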